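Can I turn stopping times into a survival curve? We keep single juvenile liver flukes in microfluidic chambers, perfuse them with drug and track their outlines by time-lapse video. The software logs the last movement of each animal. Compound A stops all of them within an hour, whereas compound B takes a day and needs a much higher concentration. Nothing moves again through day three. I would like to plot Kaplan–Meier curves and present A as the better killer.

**Best answer:** Label that plot "time to immobilisation". Your software logs the same event for paralysis as for death, and juvenile flukes can survive days of complete stillness. A compound that stops them at tiny concentrations may kill fewer than a weaker one, so B could still be the better killer. At the endpoint, rinse the chambers and apply fluorescein diacetate with propidium iodide, including live and killed controls. Compare the compounds by 100 × green-only flukes / flukes examined. Without an independent viability test, you have no survival figure, however long you film.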